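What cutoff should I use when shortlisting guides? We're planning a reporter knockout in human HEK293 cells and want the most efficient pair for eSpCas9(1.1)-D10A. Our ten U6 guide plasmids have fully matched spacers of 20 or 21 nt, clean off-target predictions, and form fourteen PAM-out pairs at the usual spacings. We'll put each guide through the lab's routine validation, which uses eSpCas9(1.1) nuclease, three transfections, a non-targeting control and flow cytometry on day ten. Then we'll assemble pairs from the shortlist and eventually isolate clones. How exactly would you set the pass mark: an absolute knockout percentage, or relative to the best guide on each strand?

Either cutoff assumes that a guide's performance with the nuclease predicts its contribution to a nickase pair. The routine assay itself looks sound, since triplicates and a non-targeting control handle noise and background, and ten days should allow most reporter proteins to clear. The PAM-out geometry and clean off-target predictions remove two other concerns.

The difficulty lies in changing enzymes. The eSpCas9(1.1) substitutions weaken contacts with the displaced DNA strand, making cleavage more dependent on a favourable guide. This enzyme can be sensitive to an extra nucleotide at the 5' end, and full matching does not guarantee that the 21 nt spacers escape that effect. Validation in the same high-fidelity background captures some of this, but D10A also disables RuvC, leaving only HNH to cut. A guide's ability to drive cleavage of both strands need not match its ability to drive a single nick, so a penalty seen with one enzyme may differ in size with the other.

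Knockout by a pair also requires two nicks to coexist and be repaired mutagenically, which depends on their offset and the resulting overhang. A mediocre nuclease guide could therefore belong to the best pair, while two excellent ones could disappoint. Such reordering is a plausible risk rather than a certainty, but neither an absolute nor a strand-relative threshold protects against it.

Shortlisting also saves very little. Ten guides in triplicate take thirty transfections before any pair is tested, whereas all fourteen pairs take forty-two, using the existing plasmids by cotransfection.

The best choice is to set no nuclease pass mark. Test all fourteen pairs directly with eSpCas9(1.1)-D10A, keeping the usual replicates, control and day-ten readout, and isolate clones from the pair with the highest reproducible knockout fraction.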